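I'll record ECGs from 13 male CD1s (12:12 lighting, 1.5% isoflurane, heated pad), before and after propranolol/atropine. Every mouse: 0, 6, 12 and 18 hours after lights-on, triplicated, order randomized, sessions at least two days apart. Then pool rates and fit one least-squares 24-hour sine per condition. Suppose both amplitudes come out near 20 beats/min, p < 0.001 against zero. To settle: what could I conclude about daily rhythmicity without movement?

Each condition has 13 × 4 × 3 = 156 recordings. An amplitude of 20 beats/min means a fitted peak-to-trough difference of about 40. The mice are anaesthetized, so movement during recording cannot produce it. Isoflurane and warming are the same throughout, and randomized order keeps any effect of repeated sessions from tracking time of day.

Could pooling create the rhythm? Mice may well differ in mean rate by more than 20 beats/min, but to generate a false curve, the faster animals would have to be overrepresented at certain times. Here every mouse contributes equally at every time. Its baseline therefore shifts all four points together and leaves amplitude and phase untouched. The pooled curve is exactly the average of the 13 individual fitted curves, and differences in peak time would shrink its amplitude.

The recordings are not 156 independent animals, so the pooled p value is approximate. However, leaving baseline differences in the residuals inflates the error, which makes the test more conservative. To overturn a result this strong, mice would need large, reproducible differences in their daily profiles, which is unlikely in males of one stock entrained to the same lighting. The pooled fit is adequate for this question.

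A similar amplitude after propranolol plus atropine means that the rhythm also survives blockade of the main autonomic inputs to the heart. That is consistent with daily variation in the pacemaker itself. Since the mice live under a light–dark cycle, the appropriate description is a daily rhythm.

The conclusion would be that heart rate has a daily rhythm of about 20 beats/min in amplitude in these anaesthetized mice, which requires no concurrent movement and persists at about the same size under combined beta-adrenergic and muscarinic blockade.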